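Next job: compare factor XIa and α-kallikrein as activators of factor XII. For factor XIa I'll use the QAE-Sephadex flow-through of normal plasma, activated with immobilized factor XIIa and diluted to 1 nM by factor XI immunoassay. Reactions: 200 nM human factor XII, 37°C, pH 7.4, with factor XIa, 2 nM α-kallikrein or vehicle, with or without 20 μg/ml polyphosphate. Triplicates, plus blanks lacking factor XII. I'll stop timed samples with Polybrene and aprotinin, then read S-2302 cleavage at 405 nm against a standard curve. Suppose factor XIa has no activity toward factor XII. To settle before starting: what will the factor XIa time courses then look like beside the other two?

Let's start with what we have in the factor XIa tube. Factor XI passes through QAE-Sephadex because it is relatively basic, and so does prekallikrein. Immobilized factor XIIa then activates both, while our immunoassay counts only factor XI.

How much kallikrein would matter? Around 2 nM would match our positive control. Plasma contains roughly 500 nM prekallikrein against 30 nM factor XI, so with similar recovery and activation, 1 nM factor XIa brings roughly 15 to 20 nM kallikrein. Even a fivefold loss leaves more than the control contains.

Could that kallikrein simply cleave S-2302 itself? Aprotinin suppresses this, and our blanks measure the remainder. Neither removes the factor XIIa that kallikrein has already made during the incubation.

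So even with factor XIa inert toward factor XII, we should expect its time courses to rise well above vehicle and faster than 2 nM α-kallikrein, initially by roughly five- to tenfold. Polyphosphate should accelerate both, perhaps compressing the gap as factor XII runs out, and may give some autoactivation with vehicle. We would wrongly call factor XIa the better activator. Before starting, we should switch to recombinant or immunopurified factor XIa, or prekallikrein-deficient starting plasma, and confirm that a selective kallikrein inhibitor leaves any activity intact.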